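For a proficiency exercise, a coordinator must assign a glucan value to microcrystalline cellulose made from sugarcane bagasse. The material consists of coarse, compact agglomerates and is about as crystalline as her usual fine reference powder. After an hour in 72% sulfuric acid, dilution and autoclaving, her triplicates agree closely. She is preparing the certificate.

**1. Why might her value be wrong?** Such agglomerates can dissolve incompletely, making every replicate equally low. Similar crystallinity does not exclude this.

**2. What should she change?** She should ball-mill, dry, and swell for four hours at room temperature. That timing is unvalidated for her material, so she needs one-hour portions alongside.

**3. How should she judge the outcome?** Extra glucose with stable xylose and mannose means the hour was too short. She should total the polymers against weighed dry mass and disclose any shortfall, since several percent may remain.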